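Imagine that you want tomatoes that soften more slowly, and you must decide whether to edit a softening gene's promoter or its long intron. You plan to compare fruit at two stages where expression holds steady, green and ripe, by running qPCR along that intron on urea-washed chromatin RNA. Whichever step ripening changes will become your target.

A flat ratio would tempt you toward the promoter. But chromatin can hide faster splicing in a plant intron, so assay total RNA alongside it.

Look first at green fruit's total RNA, calibrated against genomic DNA. Does it fall toward the 3' end? Then lariat degradation, kd, beats elongation, v, and with those speeds unchanged, a climbing ripe/green total ratio means slower splicing.

Now fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd], for position x and intron length L. The lariat share, f, is one for total RNA and fitted for chromatin. Choose your target by whether initiation, F, or splicing, ks, moves.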